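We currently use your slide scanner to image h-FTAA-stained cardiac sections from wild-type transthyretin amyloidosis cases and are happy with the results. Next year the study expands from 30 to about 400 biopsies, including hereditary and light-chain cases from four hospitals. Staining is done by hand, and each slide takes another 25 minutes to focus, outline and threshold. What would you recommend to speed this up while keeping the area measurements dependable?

I would keep the scanner and, provided it labels the new amyloid types, h-FTAA, and automate the focusing, outlining and thresholding first. At 25 minutes each, 400 slides would take nearly 170 hours, whereas batch processing should leave a few minutes of review per slide.

Set up one scanning profile at 20x with fixed exposure, using automatic tissue detection, a focus map and batch loading if your model supports them. Focus on a nuclear counterstain or tissue autofluorescence so that biopsies with little amyloid stay sharp. Leave headroom for brighter cases, and scan a fluorescent reference slide each session to catch drift.

In QuPath, which is free, script the tissue outline, background correction and threshold, then export amyloid as a percentage of tissue area. Decide beforehand how to treat endocardium, vessels and fat. Have someone check every overlay for folds, blur and lipofuscin. If autofluorescence defeats a simple threshold, add an autofluorescence channel and train a pixel classifier.

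Your 30 measured cases are a good development set, but validate on a separate 30 to 40 covering every hospital and amyloid type. Brightness and emission spectrum can vary with fibril type and fixation, so a wild-type transthyretin threshold may undermeasure light-chain or hereditary deposits. Compare automated and blinded manual areas with Bland-Altman plots by site and type, and check dim or discordant cases against Congo red on an adjacent section. Agree acceptable error beforehand, then lock the settings and keep manual measurement for flagged failures.

During validation, also confirm that h-FTAA and Congo red mark the same deposits in each hereditary variant and several light-chain cases, even bright ones. Related dyes can miss some prion amyloid, possibly because of its fibril fold. That may not apply in heart, but manual and automated areas would agree while both omitted unstained deposits. Measure any affected type by Congo red fluorescence and report it separately.

Hand staining remains practical in racks of 20 to 24, which means about 20 runs. Stain centrally with one dye lot and your current protocol, mix hospitals and types within runs, and include a section from the same positive block each time. An autostainer is worthwhile mainly if you can borrow one or staff time is tight.

Ask the hospitals now for blocks, or freshly cut sections at one agreed thickness, along with fixation details. Differences in preparation are much easier to prevent than to correct afterwards.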